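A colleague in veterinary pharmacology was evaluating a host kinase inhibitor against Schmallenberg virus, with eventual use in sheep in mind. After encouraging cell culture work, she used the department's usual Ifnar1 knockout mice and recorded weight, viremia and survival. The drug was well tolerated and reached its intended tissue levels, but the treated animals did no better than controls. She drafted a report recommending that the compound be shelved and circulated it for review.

Before shelving it, test the inhibitor side by side in bone marrow macrophages from the knockout strain and from wild-type mice. The draft assumes that reaching the tissue gave the drug a fair chance. These animals cannot respond to type I interferon, however, and a drug acting on a host kinase may need that response even if nobody has linked the two.

Give each genotype its own vehicle control, keep culture and infection conditions identical, and use concentrations that leave the cells healthy. Measure infectious titer along with viral RNA, and check that the virus grows well enough in wild-type cells to expose an effect. Because knockout cells may produce more virus to begin with, comparing treated wells directly would mislead. Work out log10(vehicle titer / treated titer) separately for each genotype. Then fit log titer against genotype, treatment and their interaction, which tests whether the drug's effect differs.

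The recommendation follows from that comparison. Should both genotypes respond, the case for shelving is stronger, given the good exposure. Should neither respond, the earlier activity may belong only to certain cell types. Should wild-type cells alone respond, the mice have not answered her question.

In that last case, she should confirm the cause by blocking the receptor in wild-type cells or using strains of identical background. She should next seek efficacy in interferon-competent material, such as primary sheep cells. Success against a different virus in normal mice would show that the regimen can work, without proving anything for Schmallenberg virus. Finally, she should try to reverse the drug's action by restoring the kinase pathway, with a reversal-only group in case that intervention is itself protective.

The concern has only slender experimental support, and it would never excuse toxicity or significantly aggravated disease. Even a favorable macrophage result would change her verdict only to "unresolved in vivo," with more laboratory work needed before any trial in sheep.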